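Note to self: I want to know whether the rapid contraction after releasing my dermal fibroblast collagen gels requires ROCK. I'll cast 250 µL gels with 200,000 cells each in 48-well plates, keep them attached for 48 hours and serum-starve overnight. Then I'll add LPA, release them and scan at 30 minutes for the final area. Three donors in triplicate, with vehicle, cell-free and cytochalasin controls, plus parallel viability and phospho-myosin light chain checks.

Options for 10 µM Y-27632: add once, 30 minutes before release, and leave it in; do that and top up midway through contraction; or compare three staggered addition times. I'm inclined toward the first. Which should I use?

During 48 hours in an attached gel, a fibroblast spreads, grips collagen and builds tension against the well. Overnight starvation lowers its stimulation, although some tension remains. When Y-27632 arrives, it must cross a gel roughly 2.5 to 3 mm thick, mainly from above. A small molecule diffuses that far over tens of minutes to a few hours, so the deepest cells may see less than the full dose at release. This is a risk of partial inhibition, but much of the gel will already be exposed, and release opens its other faces to the medium. LPA must also diffuse inward, and the inhibitor has a 30-minute head start.

Once the drug reaches a cell, ROCK activity falls and myosin phosphatase lowers light chain phosphorylation within minutes. The inhibitor is reversible, but it stays in the well through LPA addition and release, leaving no washout interval for recovery. It is stable over the hour involved, and 200,000 cells will not meaningfully deplete it. A top-up 15 minutes into contraction would therefore replace nothing, while disturbing floating gels after much of the movement had occurred.

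At release, the cell experiences both its own pulling and the elastic recoil of the loaded matrix. Some shrinkage may consequently persist even with effective inhibition. Cytochalasin shows how much occurs without intact actin, and cell-free gels show any change caused by handling. Viability distinguishes inhibition from toxicity, while the planned phospho-myosin measurement helps distinguish weak drug action from contraction that persists despite it.

Staggered additions would ask when ROCK is needed, separating maintenance of earlier tension from force generated after release. That is a finer question than the one posed, and diffusion delays would blur the comparison anyway. For the overall requirement, a single pretreatment compared with vehicle within each of the three donors is adequate.

Use the first option as planned: add 10 µM Y-27632 once, 30 minutes before release, and leave it in through the scan.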